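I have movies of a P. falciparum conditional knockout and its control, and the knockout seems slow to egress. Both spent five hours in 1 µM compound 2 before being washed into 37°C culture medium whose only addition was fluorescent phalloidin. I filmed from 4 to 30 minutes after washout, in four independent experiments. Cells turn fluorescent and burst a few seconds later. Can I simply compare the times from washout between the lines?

Yes, compare them directly. Such timings become suspect when E64 is added to hold porated cells for scoring, since it can make vacuole rupture and poration take about twice as long and may blur differences between lines. Laboratories disagree about that effect, so check it against untreated dishes if you ever use the drug. Your medium had only phalloidin added, and you need no correction or repeat.

For each schizont, note vacuole rupture, seen by DIC as a sudden loss of contrast with more distinct, mobile merozoites. Then note phalloidin entry and host rupture. Where entry falls between frames, use host rupture as its upper bound. Retain any cell that had burst when filming began, entering it as 4 minutes or earlier.

Summarise each line within each experiment, and estimate the knockout-minus-control difference from the four pairs. Give the fraction still intact at 30 minutes too, since a slow line may leave many unfinished. If the knockout's egress looks abnormal, confirm that appearance in schizonts never exposed to a PKG inhibitor.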